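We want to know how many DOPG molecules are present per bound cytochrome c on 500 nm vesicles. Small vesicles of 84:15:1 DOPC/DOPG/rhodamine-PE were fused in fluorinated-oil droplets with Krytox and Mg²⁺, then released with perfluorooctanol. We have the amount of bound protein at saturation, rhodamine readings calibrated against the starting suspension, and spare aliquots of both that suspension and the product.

Measure DOPG in the product by calibrated LC-MS with internal standards, and divide that amount by bound protein. The reason follows from how the sample forms.

Suppose lipid i enters at fraction xᵢ and survives fusion and release with efficiency eᵢ. Its recovered amount is proportional to xᵢeᵢ. Dividing its final standardized signal by its initial one, then normalizing to DOPG, cancels dilution and gives rᵢ = eᵢ/e(DOPG). Its final fraction is therefore

fᵢ = xᵢrᵢ/Σ(xⱼrⱼ).

DOPC and rhodamine-PE survive roughly a third as well as DOPG, so the DOPG fraction becomes 15/(15 + 85/3), or about 35%. Fluorescence tracks the poorly retained dye. Your calibration would thus underestimate DOPG, and DOPG per protein, about threefold.

To obtain intended fractions tᵢ, invert the relation:

xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ).

A true 15% membrane then calls for about 5.5% DOPG, 93.4% DOPC and 1.1% dye. This inversion assumes that retention is independent of composition, which is untested. Use your own retentions, bracket the calculated recipe, and measure the new product before repeating the binding experiment.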